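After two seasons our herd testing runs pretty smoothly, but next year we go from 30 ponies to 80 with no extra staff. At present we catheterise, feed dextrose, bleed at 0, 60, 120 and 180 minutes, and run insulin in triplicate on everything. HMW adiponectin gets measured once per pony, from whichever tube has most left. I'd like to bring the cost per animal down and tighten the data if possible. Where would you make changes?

I'd cut to two bleeds, at 0 and 120 minutes, drop the catheters, and run insulin in duplicate. That takes you from 12 insulin wells per pony to four, so 80 ponies need 320 sample wells, against 360 for your present 30.

Check this against your two seasons of data first. Reclassify each pony using only those times and the first two replicates, and see who changes category. If you miss early peaks, keep the 60 minute sample. If you need area under the curve, keep full curves in a subset of 15 or so. Catheters remain worthwhile for those and for needle-shy ponies.

Always measure HMW adiponectin from a dedicated baseline aliquot, in duplicate. The dextrose meal can raise it by roughly 20 to 50% within two hours, so using the fullest tube mixes resting and raised values. The rise varies too much between ponies to correct for, so check which tubes your earlier results came from. Where they were post-meal or unrecorded, assay stored baseline plasma or leave them out of resting comparisons.

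Buy one lot of each kit, keep each pony's samples on one plate, and include low and high pools throughout. Repeat duplicates only when their CV exceeds about 15% or they fall out of range, and predilute samples from known high responders.

On the yard, ten ponies started five minutes apart gets you through in eight morning sessions, ideally within a few weeks to limit seasonal drift. Keep the fast and dextrose dose unchanged, and record eating time and leftovers, since an unfinished meal can pass for a normal response.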